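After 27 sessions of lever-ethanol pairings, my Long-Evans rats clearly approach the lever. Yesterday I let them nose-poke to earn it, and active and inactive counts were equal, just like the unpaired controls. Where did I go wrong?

Quite possibly nowhere. With ethanol cues, preference for the active hole may not appear until the second, third or fourth test, and then only in sign-trackers. The timing varies between labs, and food cues often work in one session, so check by testing further. Clear approach suggests that the pairings worked, assuming your unpaired rats approach less.

If both holes got plenty of pokes, exploration might have masked the effect, but that is unproven, and the rats may simply learn the new response gradually. Brief habituation to the holes doesn't ensure a first-day preference. If counts were low, the rats may barely have met the contingency, so see how many lever presentations each earned. Both patterns call for repeated testing, initially with every active poke producing the lever.

Next, consider how the lever was delivered. It should appear immediately and stay for about three seconds, because long presentations hasten extinction and keep sign-trackers away from the holes. Watch the video, if you have it, to see whether they notice and approach it. Also split the session into five minute bins, since an early preference that disappears points to extinction and favours shorter tests. Trigger each hole by hand too, as a swapped input or side assignment can erase a group difference.

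I would keep these rats and continue to about four daily 30 minute tests, without ethanol and with each rat's active side unchanged. Decide on the analysis beforehand, testing the group by hole interaction across days and comparing presentations earned. Compare sign-trackers with any other paired rats, and plot each day, since a preference can emerge and then fade. Record contacts per earned presentation as well, since paired rats may engage with the lever more even when their pokes look similar. That shows attraction, but doesn't establish reinforcement.

If responding stays flat even in the strongest sign-trackers, give two or three reminder pairing sessions with the holes covered, confirm that they drink the ethanol, and retest. If that fails, run a small sucrose-paired group through the same procedure. Failure there implicates the test, whereas success suggests that your ethanol cue attracts approach but is too weak to support a new response, which is a legitimate result.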